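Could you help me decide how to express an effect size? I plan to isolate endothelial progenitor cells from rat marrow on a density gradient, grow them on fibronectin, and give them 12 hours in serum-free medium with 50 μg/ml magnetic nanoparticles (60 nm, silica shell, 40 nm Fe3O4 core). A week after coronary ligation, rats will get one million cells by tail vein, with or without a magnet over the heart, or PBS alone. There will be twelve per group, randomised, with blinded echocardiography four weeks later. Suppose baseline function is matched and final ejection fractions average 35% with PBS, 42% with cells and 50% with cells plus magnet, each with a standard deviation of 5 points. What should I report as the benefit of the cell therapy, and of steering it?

Ejection fraction differences are best expressed in absolute percentage points, provided the measurement suits these hearts. The usual M-mode calculation assumes a regularly shaped ventricle that contracts uniformly, which an infarcted ventricle does not. This could shift the values by several points, but is unlikely to create this ordering among randomised groups with matched baselines. Two-dimensional tracing with Simpson's method reduces the error.

Nanoparticle loading and serum withdrawal might also alter the cells. However, both cell groups receive the same preparation, so this cannot explain the gap between them. It only means that the therapy tested is labelled cells.

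With twelve rats per group and a standard deviation of 5, each difference has a standard error of about 2 points and an unadjusted 95% confidence interval of about 4 points either side.

The benefit of labelled cells over PBS should therefore be reported as 7 percentage points (interval about 3 to 11), and the added benefit of magnetic steering as 8 points (about 4 to 12). The 15-point difference (about 11 to 19) belongs to the combined treatment and should not be credited to either component alone.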